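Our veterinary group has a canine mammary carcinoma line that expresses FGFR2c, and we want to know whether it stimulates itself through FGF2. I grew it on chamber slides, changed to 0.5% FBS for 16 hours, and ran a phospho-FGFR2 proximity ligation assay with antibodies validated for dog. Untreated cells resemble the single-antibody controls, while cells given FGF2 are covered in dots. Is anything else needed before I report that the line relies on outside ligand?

Those 16 hours in 0.5% FBS may have removed what you were looking for. FGF2 production can depend on serum, and your positive control shows only that the receptor responds when ligand is supplied.

Grow fresh slides to 60–70% confluence, wash, and give the main set 10% FBS and a comparison set 0.5% for 16 hours. Finish each with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, with 5 µg/mL heparan sulfate throughout. Count dots per nucleus, and stain unstimulated wells from both sets for FGF2.

If FGF2 and inhibitor-sensitive signal are present in full serum and fall together in low serum, your first result was probably a false negative. Serum can carry activators too, so identify the ligand by neutralization and its source by knockdown. Trust the starved negative only if FGF2 is preserved.

The concern rests on limited human endometrial cancer evidence, and some other cell types keep their FGF loops without serum. The paired slides will show how your dog cells behave.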